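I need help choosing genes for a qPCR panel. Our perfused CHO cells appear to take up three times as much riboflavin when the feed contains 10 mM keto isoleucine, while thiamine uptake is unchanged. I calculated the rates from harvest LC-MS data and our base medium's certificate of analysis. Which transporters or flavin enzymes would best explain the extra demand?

Confirm that demand before ordering primers. Keto isoleucine can strip riboflavin from unused feed, and your calculation would assign the missing portion to cells. Thiamine largely survives despite making adducts, which fits your pattern.

Evidence on the extent is sparse, so quantify riboflavin in both complete feeds, as delivered, against a labeled internal standard. Recompute steady-state uptake as perfusion rate × (that feed's concentration − harvest concentration)/viable cell density, deducting in-vessel decay estimated without cells. If the feeds differ, equalize riboflavin, verify it and rerun. Pursue genes only if the increase persists.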